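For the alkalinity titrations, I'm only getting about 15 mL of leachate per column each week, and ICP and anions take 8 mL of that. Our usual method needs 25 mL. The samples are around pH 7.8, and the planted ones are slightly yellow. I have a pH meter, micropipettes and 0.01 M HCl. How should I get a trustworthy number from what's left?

Run a Gran titration on 5 mL, which works well with your acid. Take that aliquot first, filter it, and keep it in a small, full, capped vial until you titrate, ideally the same day.

Weigh it into a narrow tube with a tiny stir bar. The bulb and junction must both be covered, so you may need a semi-micro electrode. Add acid in 50 to 100 µL steps to pH 4.5, then record six to eight points between pH 4.0 and 3.3. Plot total volume times 10^(-pH) against acid added, and extrapolate the straight part to zero. That volume times the acid molarity, divided by sample volume, is your alkalinity. At 2 meq/L, expect an endpoint near 1 mL.

Practise on 5 mL of fresh 2 mM sodium bicarbonate, aiming for agreement within 2 to 3%. If your samples are above about 2 meq/L, you can run 3 mL duplicates, adding a measured amount of deionised water to cover the electrode.

The yellow is probably dissolved organic matter, which can add alkalinity and overstate bicarbonate in the planted columns. To size that effect, take a few finished samples, bubble out the CO2 with nitrogen, return them to their starting pH with carbonate-free NaOH and titrate again, subtracting a blank. Alternatively, measure dissolved inorganic carbon on the spare 2 mL.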